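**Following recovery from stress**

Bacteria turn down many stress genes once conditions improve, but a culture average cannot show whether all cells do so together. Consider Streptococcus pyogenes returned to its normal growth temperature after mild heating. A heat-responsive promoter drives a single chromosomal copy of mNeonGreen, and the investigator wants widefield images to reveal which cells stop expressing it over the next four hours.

Fuse the reporter to the streptococcal ssrA degradation tag, with its last three residues changed to LDD. Untagged protein outlasts the response, while ASV, the standard compromise in E. coli, leaves S. pyogenes barely visible. Despite its reputation as a stable control, LDD gives roughly a halving of fluorescence three hours after translation stops, at a small cost in starting brightness. This guidance rests on one strain and promoter. Verify that your cells outshine a promoterless control, and measure fading after a translation block at the recovery temperature.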